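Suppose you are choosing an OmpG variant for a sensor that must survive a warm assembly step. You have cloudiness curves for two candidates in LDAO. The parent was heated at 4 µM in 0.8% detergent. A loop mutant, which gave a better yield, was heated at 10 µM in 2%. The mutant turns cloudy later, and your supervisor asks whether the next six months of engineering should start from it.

You cannot choose yet. Take 1% LDAO as 43 mM and divide detergent molarity by protein molarity. Both samples come to 8,600:1, which looks fair. You may even think the mutant won despite the handicap of being more concentrated.

But scaling up protein and detergent together can itself lift the midpoint. The benefit of the detergent seems to exceed the cost of the protein, even when micelles are plentiful already. Perhaps spare micelles keep partly unfolded molecules apart, though that is untested. Your mutation might be doing nothing.

So make two sets of samples for each candidate. Vary protein fivefold in 1% LDAO, and separately vary both components eightfold at 8,600:1. You need both sets because one can slope down while the other slopes up. Support for this pattern is limited, and it may not carry over to helical proteins or bilayers, so these sets are also your test of it.

Check the unheated samples for oligomers, and confirm folding by circular dichroism. Then heat at several rates from 0.5 to 5°C/min, recording absorbance at 340 nm against blanks containing the same detergent concentration. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)]. Here A0 is the starting absorbance, ΔA the increase, Tm the midpoint and w the width. If nothing aggregates, leave Tm unreported.

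Graph Tm against concentration and rate. Find a dilute, well-folded condition in the linear range where the curve reaches its plateau, perhaps 5 µM, 1% and 1°C/min. Now compare your candidates with all three settings identical, using independent refoldings.

Add a circular dichroism melt at 215 nm, remembering that its midpoint often lies a few degrees higher and that irreversible aggregation prevents an equilibrium reading of either measurement. If the mutant still clouds later, you have a reason to build on it.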